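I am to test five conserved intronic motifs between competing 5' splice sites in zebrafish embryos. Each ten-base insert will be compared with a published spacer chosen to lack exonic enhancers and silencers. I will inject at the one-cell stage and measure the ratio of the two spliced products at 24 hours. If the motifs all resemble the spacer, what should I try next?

Uneven injection is the obvious worry, but a ratio within each sample largely cancels differences in delivery.

What bothers me is that my only reference is itself something added. If a reference pushes the same way as a treatment, the gap between them shrinks. Psychologists meet this when inducing feelings of detachment: their control, a nature video watched alone in dim light, produces some detachment too.

My spacer could be that video. In human cells, inserts cleared of exonic signals can still carry intronic elements, which usually suppress the intron-proximal site. For fish this is only a suspicion, but a flat result could mean that spacer and motifs all suppress, and I would be discarding working elements.

So I would record their activity as unresolved and test the baseline next. I would screen the spacer and its junctions against conserved intronic motifs, including those from fish. Then I would inject six to nine unrelated, screened ten-base controls in triplicate, since some sequences shift splicing without any recognised motif. If the spacer suppresses, it should give less proximal splicing than most of them, and I would reassess my motifs against the panel's average and spread.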